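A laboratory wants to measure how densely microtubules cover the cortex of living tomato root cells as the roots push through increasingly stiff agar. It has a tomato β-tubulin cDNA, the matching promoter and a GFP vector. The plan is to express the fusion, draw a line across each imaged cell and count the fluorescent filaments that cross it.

Measured density is D = N/L, for N crossings along a line of length L. A microtubule is counted only if its GFP outshines the surrounding cytosol. If a fraction f is visible, then D = f × true density. Poor incorporation lowers f twice over, by dimming filaments and brightening the background.

Incorporation depends on tissue. In Arabidopsis, native-promoter wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots. Raising expression adds background and harms seedlings, so the tubulin itself must change. Replacing the phosphorylation site Thr166 with alanine (T166A) gives strong root labelling, with no reported growth defects under the native promoter.

Thr166 is widely conserved, but the benefit in tomato needs testing:

1. Align your tubulin with TUB4 and change the corresponding threonine to alanine.
2. Express mutant and wild-type versions from the native promoter, each with N-terminal GFP.
3. Compare D in roots of about ten lines each, using antibody staining to reveal missed microtubules.
4. Check elongation, skewing and twisting against untransformed roots before varying agar stiffness.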